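A motionless mouse pup is easily scored as indifferent to its mother. Yet on spotless bedding, pups about 13 days old often freeze, probably from unfamiliarity. Adding a little bedding from their own cage lets them approach, so the first score undersells them.

It is just as easy to dismiss the export protein SEC23A, whose depletion hardly delays transport in cells with little cargo. Heavily loaded cells do slow down, probably because its relative can no longer compensate. In each case, the measurement needs a cue or a burden that the simple version leaves out.

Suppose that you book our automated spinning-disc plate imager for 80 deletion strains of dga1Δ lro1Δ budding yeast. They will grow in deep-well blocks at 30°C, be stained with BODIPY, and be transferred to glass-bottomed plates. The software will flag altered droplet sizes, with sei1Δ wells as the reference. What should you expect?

The design looks for failures in a process that is scarcely running, where healthy and faulty cells tend to behave alike. These strains lack triacylglycerol and, at 30°C, make few, small steryl ester droplets. They correspond to the lightly loaded cells, and the deletions to SEC23A depletion. Expect a weak sei1Δ reference and probably a short hit list, which would not show that the other genes are irrelevant.

No added scent or signal is called for, as it is with pups. Instead, 24 hours at 37°C raises steryl ester content and droplet number, and seipin mutants then show both tiny and supersized droplets. Extra load is the likely explanation, although membranes also change.

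The benefit needs confirming in blocks and on our imager, which may miss the smallest droplets. First run the parent and sei1Δ for 24 hours at both temperatures, checking viability and stationary phase. Export individual diameters rather than well means. Book the full screen at 37°C once the parent gains droplets and the two distributions clearly separate.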